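A surgeon would naturally assume that a hole in the skull keeps framing the same brain tissue. In young minipigs, however, the skull remodels and the brain tilts relative to it. Labelled sites near the outer edge end up beneath bone, mimicking failed expression.

Similarly, a lung-function reference pooled across ancestries looks like a pure description of ageing. Its unusually slow late decline probably reflects a growing share of people from larger-lunged groups. In each case, altered coverage passes for biology.

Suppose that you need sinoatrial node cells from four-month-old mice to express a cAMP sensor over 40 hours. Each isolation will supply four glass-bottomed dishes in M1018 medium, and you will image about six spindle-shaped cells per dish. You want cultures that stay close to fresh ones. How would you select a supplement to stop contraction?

The observed subset can change with time here too, carrying the result with it.

| Case | Whole | Later sample | Impression |
|---|---|---|---|
| Pig | Labelled cortex | Tissue still exposed | Lost label |
| Lungs | All ancestries | A different mix | Slower decline |
| Culture | All cells | Remaining spindles | Preserved shape |

Six attractive cells could therefore endorse almost any supplement. Unlike hidden brain sites, though, the overlooked cells may really have deteriorated, so better looking must be paired with better medium.

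Which drug works is an empirical matter. In 10 mM butanedione monoxime, cells can shorten and round as if unsupplemented, with a few exceptions. Start with 20 µM (S)-nitro-blebbistatin, which can retain both length and spindle fraction, and wash it out before recording. Because not every laboratory agrees, test both against no drug in three split isolations. Score random wide fields at 0 and 40 hours for length, cell count and 100 × elongated cells / all cells.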